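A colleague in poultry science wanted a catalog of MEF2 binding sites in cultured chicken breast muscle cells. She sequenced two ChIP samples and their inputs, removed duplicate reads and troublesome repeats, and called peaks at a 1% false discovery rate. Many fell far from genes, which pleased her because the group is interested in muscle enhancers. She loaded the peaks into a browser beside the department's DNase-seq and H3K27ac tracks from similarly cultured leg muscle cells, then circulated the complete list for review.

The peak calling is sound, but the catalog should be restricted to peaks in open chromatin. A false discovery rate against input does not predict how many sites will survive an independent assay. For a factor that occupies accessible DNA, a quarter or more of significant peaks can lie in closed regions, and these largely fail validation. Most are distal, so they inflate the very enhancer list she cares about. The leg muscle map is a close enough relative to use.

I recommend the following revision.

1. Reduce each peak to its most enriched window of about 250 bp. Retain it only if that window directly overlaps a DNase-sensitive region, and save the others separately.

2. Draw 1,000 size-matched random region sets from input read positions. The real overlap should far exceed theirs.

3. Report losses separately for peaks centered within about 500 bp of a transcription start site and for distal peaks. Heavy loss may point to a weak antibody or a poorly matched map.

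4. Randomly select 10 to 15 regions each from retained peaks, dropped peaks, and open regions with no peak. The last group tests whether openness alone produces signal. Run qPCR on two independent ChIPs, dividing each input-normalized level by the mean of two negative control regions. Count twofold or more as bound. Only retained peaks should commonly pass.

5. Confirm that dropped peaks have markedly fewer MEF2 motifs, less H3K27ac, and fewer overlaps with any mapped partner factors. If they resemble retained peaks or often validate, reconsider the map or the filter.

6. Search retained promoter and distal sites separately for motif variants.

Some real sites will be lost. Direct testing of dropped peaks is limited, and the benefit may be smaller with deep, reproducible data, so her own qPCR matters. Using the same antibody for it will not exclude cross-reactivity.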